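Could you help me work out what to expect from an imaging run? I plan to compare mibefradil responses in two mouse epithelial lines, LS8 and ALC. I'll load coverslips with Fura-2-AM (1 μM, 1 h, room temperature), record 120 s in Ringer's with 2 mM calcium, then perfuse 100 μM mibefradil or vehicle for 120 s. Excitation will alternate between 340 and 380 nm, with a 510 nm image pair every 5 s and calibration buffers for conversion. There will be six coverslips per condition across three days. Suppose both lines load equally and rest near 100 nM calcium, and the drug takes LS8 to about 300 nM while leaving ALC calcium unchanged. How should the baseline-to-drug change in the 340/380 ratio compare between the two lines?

During the hour of loading, each cell takes up Fura-2-AM and cleaves it to the trapped indicator. Room temperature limits sequestration into organelles, and 1 μM is a modest load. Transfer and perfusion may briefly disturb the cell, but the 120 s baseline will show whether it has settled, and one image pair every 5 s is a light ultraviolet dose.

The cell then meets 100 μM mibefradil, a lipophilic amine that enters membranes and can be toxic with prolonged exposure. To distort this comparison, it would have to cause substantial dye loss within two minutes. Membranes that leaky would also admit the 2 mM bath calcium, which does not fit ALC staying at rest or LS8 reaching only 300 nM. Both should therefore still be intact when measured.

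The drug could also add fluorescence of its own, since it greatly outnumbers the applied dye. To mimic calcium, it would need to supply a sizeable fraction of the cellular signal with 340 nm excitation and 510 nm emission. Its benzimidazole and fluorinated aromatic ring absorb mainly below about 300 nm, so this is unlikely, and subtracting a cell-free region would remove any uniform bath contribution.

The ratio should rise clearly in LS8 and stay essentially flat in ALC, like vehicle. With a dissociation constant near 224 nM, Fura-2 in LS8 goes from about 31% to 57% calcium-bound, raising the 340 nm signal and lowering the 380 nm signal. As a rough estimate, the ratio will increase 1.5- to 2-fold, depending on the optics.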